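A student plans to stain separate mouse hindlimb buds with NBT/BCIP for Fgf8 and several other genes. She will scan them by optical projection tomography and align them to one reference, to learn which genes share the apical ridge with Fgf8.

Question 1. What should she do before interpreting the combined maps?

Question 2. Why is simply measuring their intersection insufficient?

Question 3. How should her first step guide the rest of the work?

Answer 1. Map a ridge marker and an adjoining mesenchymal marker, in a few embryos each, using her darkest staining and usual thresholds. Verify on stage-matched sections that they occupy separate layers.

Answer 2. In warped chick wing buds, dark Fgf8 signal spreads into mesenchyme, creating false overlap. Mouse buds might behave similarly.

Answer 3. If maps and sections agree, she keeps her stain. If only the maps overlap, she treats overlaps up to that depth as unresolved, tries fluorescent tyramide detection, and decides coexpression by hybridising sections.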